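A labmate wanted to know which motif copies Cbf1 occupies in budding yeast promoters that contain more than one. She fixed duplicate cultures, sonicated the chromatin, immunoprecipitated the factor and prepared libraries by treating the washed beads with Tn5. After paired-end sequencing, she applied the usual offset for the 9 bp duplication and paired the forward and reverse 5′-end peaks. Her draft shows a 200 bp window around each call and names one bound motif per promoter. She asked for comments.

The enriched promoters are probably sound, but the motif assignments are not yet supported. Peak pairing relies on forward ends falling left of Cbf1 and reverse ends falling right. Tagmentation on beads mixes them and tends to select longer fragments, giving poorer resolution than ordinary ligation. Her offset cannot undo that, and her narrow windows would conceal the shoulders.

She should replot strong, isolated motifs over 2 kb and compute, after background subtraction, (forward ends to the left + reverse ends to the right)/(all ends). A value toward 0.5 rather than 1 shows mixing. In that case these libraries should be read through fragment-coverage summits, with their error measured, since no general figure exists.

To answer her question by strand, she should make new libraries from short sonicated fragments. That means eluting, reversing crosslinks, purifying, end-repairing, A-tailing and ligating adapters before PCR, then keeping short inserts. The midpoint of the two strand modes gives each site. Copies closer than the tolerance set by isolated motifs and duplicates should remain unresolved.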